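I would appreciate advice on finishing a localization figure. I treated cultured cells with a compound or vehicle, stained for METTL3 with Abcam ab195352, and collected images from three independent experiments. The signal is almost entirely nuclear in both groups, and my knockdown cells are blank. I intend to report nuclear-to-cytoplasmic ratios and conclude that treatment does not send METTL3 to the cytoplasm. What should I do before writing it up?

Writing that conclusion now could turn a real relocation into a false negative. Your antibody produces little or no cytoplasmic staining even when METTL3 is present there, so you could get these pictures whether or not the compound works. The ratios would be too high, and reprocessing cannot supply signal that was never generated. Blank knockdown cells prove that what you see is METTL3, but leave open how much you fail to see.

The essential change is to repeat the experiment with Proteintech 15073-1-AP. It gives comparable nuclear staining and picks up the cytoplasmic protein too. Try a dilution series on your control and knockdown cells, and choose whichever separates them best both inside and outside the nucleus. That guards against mistaking haze for relocation.

Next, show that the assay can return a positive answer. One option is a 24-hour treatment of breast cancer cells with aspirin at 5 mM and nicotinamide at 3 mM.

Grow extra dishes of every condition for fractionation. Run unfractionated, nuclear and cytoplasmic samples, probing for METTL3 and markers of fraction purity. You can keep ab195352 for this, because it detects either pool once denatured. If you cannot buy another antibody, base the figure on these blots.

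If you have a tagged construct, express it in depleted cells and confirm that the tag and the new antibody report the same movement with your fixative.

When the positive control works, divide each cell's background-subtracted nuclear mean by its background-subtracted cytoplasmic mean, and graph each compartment too. Look for the same trend as in the fractions, without expecting identical numbers. If only the blots show cytoplasmic gain and the fractions are clean, distrust the stain.

My advice rests on consistent findings from a single group, so these controls matter whenever you change cells or antibody lots.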